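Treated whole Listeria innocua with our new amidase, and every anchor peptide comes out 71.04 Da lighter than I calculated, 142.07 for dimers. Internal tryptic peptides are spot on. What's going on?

Your stems probably lack L-alanine and begin at D-glutamate. The shift is one alanine (71.037 Da) per stem, exactly what you'd get if your enzyme were an L-alanoyl-D-glutamate endopeptidase, cutting one residue further along and leaving the first alanine on the glycan. The Listeria phage lysins Ply118 and Ply500 do this. However, whole cells bring their own hydrolases, which could trim a true amidase's products to the same masses.

The other candidate is an extra alanine per stem in your calculation, such as building everything from pentapeptides. Natural trimming of terminal D-alanine fits less well, because the donor stem's alanine is tied up in the cross-link.

I'd check in this order:

1. Recount the alanines in your calculated masses, remembering that cross-linking releases one from the donor pentapeptide.
2. Run the enzyme sequence through InterPro. A VanY-like or M15 peptidase domain supports endopeptidase activity, whatever the original annotation says.
3. Inspect your existing MS/MS spectra to see which end of the stem lacks alanine. Losing glutamate (129.043 Da) with alanine retained puts glutamate first, and losing 89.048 puts alanine last. A stem starting with alanine should instead lose 71.037 and 200.080.
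4. To test the enzyme itself, incubate reduced mutanolysin muropeptides from purified, enzyme-free walls with and without it for a few hours at 37 °C. An amidase releases the reduced disaccharide at a neutral mass of 498.21 Da, whereas the endopeptidase gives 569.24. Deacetylated forms are 42.01 lighter.

If the fragments confirm the missing L-alanine, your preparations are perfectly usable, whichever enzyme made the cut. Just recalculate with stems starting at glutamate and search again.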